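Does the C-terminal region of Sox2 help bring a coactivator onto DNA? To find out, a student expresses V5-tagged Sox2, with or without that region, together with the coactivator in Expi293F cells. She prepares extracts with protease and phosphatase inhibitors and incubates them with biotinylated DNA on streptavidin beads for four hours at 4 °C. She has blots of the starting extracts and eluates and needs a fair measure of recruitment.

Follow a coactivator molecule into the eluate. It must be present in the extract, meet intact Sox2, and form a complex on the DNA. Away from saturation, this gives:

bound partner ≈ input partner × (background + efficiency × starting bait × survival).

Her blots do not measure survival. A deletion can invite degradation even in cold extract, where routine inhibitors leave the proteasome largely uninhibited. Losing half the bait would then resemble halving its efficiency, and no arithmetic can rescue a bait that has mostly vanished.

Each term therefore dictates a step.

1. Protect survival with fresh MG-132 at 20 µg/mL in all extracts, controls and binding buffers, keeping the other inhibitors.
2. Test whether Sox2 needs it, because support for the precaution is slim. With drug or DMSO, blot bead-containing reactions at zero and four hours. End/start signals should approach one for both baits and partner; otherwise, shorten binding.
3. Use a DNA site whose configuration supports the complex.
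4. Divide bound partner by its own input, which each construct may alter. Subtract the partner-only ratio. At similar bait recovery, the remainder tracks efficiency.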